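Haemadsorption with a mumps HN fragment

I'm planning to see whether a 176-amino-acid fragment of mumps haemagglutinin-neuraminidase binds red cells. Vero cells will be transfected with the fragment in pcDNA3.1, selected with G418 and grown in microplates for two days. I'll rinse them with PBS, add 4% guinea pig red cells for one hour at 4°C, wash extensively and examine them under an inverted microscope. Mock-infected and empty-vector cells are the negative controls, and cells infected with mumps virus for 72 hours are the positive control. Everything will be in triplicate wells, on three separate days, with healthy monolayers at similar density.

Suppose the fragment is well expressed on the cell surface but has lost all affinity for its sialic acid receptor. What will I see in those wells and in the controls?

Red cells stay on a washed monolayer only if something holds them there. In infected wells, that is full-length HN in the plasma membrane, binding sialic acid on the red cells. A fragment with no receptor affinity supplies no such attachment, however much is displayed. Having many copies can strengthen weak binding, but cannot rescue binding that is absent.

I would consider whether red cells might remain for another reason. A 4% suspension is heavy and will carpet the wells, so some cells may lodge at the edges or in gaps. To mislead you, they would have to survive extensive washing and cluster specifically over fragment-expressing cells. Healthy Vero monolayers do not appreciably bind guinea pig red cells, and your matched negatives would reveal any trapping, so this should amount to a few strays.

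The positive control could also lose signal, because HN's neuraminidase can release bound red cells on warming, and heavily infected patches can detach. Either loss would have to be nearly complete to make those wells look negative. Binding at 4°C suppresses the enzyme, and your monolayers are healthy, so cold, gentle washes and prompt reading should be sufficient.

You should see no haemadsorption in the fragment wells. They will show bare monolayers with an occasional stray red cell, indistinguishable from the mock-infected and empty-vector wells. The mumps-infected wells should show obvious rosettes and patches of attached red cells over infected cells, including any syncytia. In a real experiment, a fragment that never reached the surface would look equally negative, so attributing the result to lost binding would require surface staining, but under your supposition that condition is already met.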